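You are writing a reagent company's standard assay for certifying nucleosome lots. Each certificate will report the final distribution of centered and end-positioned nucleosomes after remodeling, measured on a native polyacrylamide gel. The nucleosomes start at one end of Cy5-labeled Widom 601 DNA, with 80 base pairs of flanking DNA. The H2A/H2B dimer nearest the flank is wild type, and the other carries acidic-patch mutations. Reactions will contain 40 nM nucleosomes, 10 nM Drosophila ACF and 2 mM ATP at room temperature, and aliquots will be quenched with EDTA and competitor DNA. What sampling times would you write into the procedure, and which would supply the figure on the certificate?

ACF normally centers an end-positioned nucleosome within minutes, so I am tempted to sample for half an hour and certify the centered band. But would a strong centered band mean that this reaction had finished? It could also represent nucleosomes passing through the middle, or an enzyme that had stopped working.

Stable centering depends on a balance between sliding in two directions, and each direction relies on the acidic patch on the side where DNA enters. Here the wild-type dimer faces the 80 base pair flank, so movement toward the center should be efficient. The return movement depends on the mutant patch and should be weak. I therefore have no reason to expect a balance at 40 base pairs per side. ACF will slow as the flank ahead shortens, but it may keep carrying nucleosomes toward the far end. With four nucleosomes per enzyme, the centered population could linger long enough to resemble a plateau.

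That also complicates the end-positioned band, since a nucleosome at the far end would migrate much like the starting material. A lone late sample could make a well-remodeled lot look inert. The certificate promises the final distribution, so I need early lanes to show the centered band rising, which rules out an inert lot, and later ones to follow its whole fall. Can quick centering tell me how long that fall takes? It cannot, because the first movement has 80 base pairs of flank to stimulate it and the last has almost none. ACF also works in pairs, so at most one nucleosome in eight carries a pair at once. Samples an hour apart could agree while far from finished.

That argues for a long tail without giving its length. It is a finding from sparse experimental data, rather than a deduction, that at 10 nM ACF the return tends to need overnight to several days, with completion uncertain even then. Comparing an overnight lane with a four-hour lane should reveal the drift.

I would sample at 0, 1, 4, 16 and 60 minutes and 4, 17, 48 and 90 hours, and certify the 90-hour distribution. Because the reaction may stall or remain unfinished, I would label it final only if it matches a parallel 100 nM ACF endpoint.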